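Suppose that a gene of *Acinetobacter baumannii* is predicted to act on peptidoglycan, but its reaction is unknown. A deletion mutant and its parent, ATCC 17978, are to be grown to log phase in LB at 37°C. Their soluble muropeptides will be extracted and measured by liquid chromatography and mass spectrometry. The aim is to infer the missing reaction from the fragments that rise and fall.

A rise in anhydro-tetrapeptide with a fall in anhydro-tripeptide usually suggests loss of a cytoplasmic L,D-carboxypeptidase. In this organism, however, the pair is ambiguous. Without the carboxypeptidase ElsL, imported fragments go untrimmed and tetrapeptide accumulates. Yet losing the periplasmic L,D-transpeptidase LdtAb also gives the pattern, probably because the fragments come from a wall without tripeptide stems.

The deciding measurement is UDP-MurNAc-tetrapeptide. Search for it in the same mutant and parent extracts, using UDP-MurNAc-pentapeptide to show that precursors can be detected. The tetrapeptide precursor is abundant without ElsL, but undetectable in wild type and in cells lacking only LdtAb.

If it accumulates, pursue a carboxypeptidase. Delete the permease gene *ampG* to test whether the mutation's effect requires import, comparing the double mutant with the *ampG* deletion alone, and assay the purified enzyme.

If anhydro-tetrapeptide rises without the precursor, purify sacculi from overnight cultures, digest them with muramidase and compare them with the parent's. Pursue the transpeptidase if 3-3 cross-links and tripeptide stems are missing.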